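Dear student,

One bacterial heme sensor makes its signal by destroying heme. A mutant carrying it can contain less heme than the wild type, although without the sensor it contains more. Even withholding the sensor's inducer does not cure this, possibly because a little of the enzyme is made anyway.

Protein chemists meet something similar with thioflavin T, a dye for watching aggregates grow. At customary concentrations it suppresses aggregation of dilute p53, perhaps by binding the assembling protein. The chemistry differs, but in both cases the reporting tool takes part in the events it reports.

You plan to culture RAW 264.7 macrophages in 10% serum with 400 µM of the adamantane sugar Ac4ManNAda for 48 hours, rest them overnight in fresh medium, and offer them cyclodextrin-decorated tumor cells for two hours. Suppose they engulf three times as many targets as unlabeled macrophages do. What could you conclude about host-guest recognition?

Your tool also resides in the system under test, and may change it. The tag corresponds to the sensor or dye, and engulfment to heme balance or aggregation. A threefold gain would show that the treatment helps, but could exaggerate recognition by including a general increase in appetite.

Neither parallel predicts stimulation, but we know it occurs in this line. Without cyclodextrin, your labeling raises CD11b and takes CD86 and F-actin to about the levels lipopolysaccharide produces, though nitric oxide is not induced. Resting overnight won't undo it, as CD86 stays high for at least two days. Soluble adamantanes give part of the response and ManNAc does not, making the cage the probable cause.

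So measure those markers with free amantadine and adamantanecarboxylic acid, up to 800 µM, and with fivefold ManNAc and dose-matched Ac4ManNAc. Offer one labeled batch plain, decorated and amantadine-preblocked decorated targets. Decorated minus plain estimates recognition, and blocking should remove much of that. Labeled minus unlabeled capture of plain targets estimates activation.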